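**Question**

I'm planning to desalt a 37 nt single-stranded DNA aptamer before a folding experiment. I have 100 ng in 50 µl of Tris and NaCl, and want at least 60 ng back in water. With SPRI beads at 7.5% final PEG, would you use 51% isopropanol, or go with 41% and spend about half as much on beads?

**Best answer**

You'll be pouring off a liquid on the assumption that your material has left it. Cleanups retain only things with the right physical properties, and wanted material that lacks them leaves with the contaminants. People who re-pellet tiny vesicle preparations can lose nearly all their cargo signal, probably because the vesicles are poorly recovered. Your weak point is strand length, and the cheaper recipe would leave most of the aptamer in the supernatant.

Although 41% sounds like plenty, it recovers only about 11% of a 37-mer, even while recovering 80% of a 58-mer. You need roughly 48% to get half back, and 51% to get about 80%.

Use 51%: add 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of pure isopropanol. Pipette accurately, and keep the supernatant until fluorometry confirms your yield.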